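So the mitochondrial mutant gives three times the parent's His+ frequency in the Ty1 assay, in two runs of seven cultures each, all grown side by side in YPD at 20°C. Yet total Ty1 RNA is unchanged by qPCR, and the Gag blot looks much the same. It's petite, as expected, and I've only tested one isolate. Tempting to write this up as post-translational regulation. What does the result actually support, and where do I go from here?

It supports a reproducible threefold rise in His+ frequency in this one isolate, without an obvious change in total Ty1 RNA or Gag. Post-translational regulation is possible but premature. Total RNA need not reflect your single marked element, a blot can easily miss a twofold change, and the effect could come from being petite or from a second mutation. Harvest phase could also explain it. His+ frequency can fall severalfold as cultures enter stationary phase, so a parent that got there ahead of the slower petite could read low.

I'd check timing and genetics first. Harvest each strain at the same mid-exponential density after matched doublings, plate immediately, and confirm at a second density. Avoid saturation, since petites stop growing when glucose runs out while the parent carries on. Compare the parent, three independent mutant isolates and several rho-zero derivatives of the parent, made with ethidium bromide. If the rho-zero strains rise equally, you're probably seeing a general response to respiratory deficiency. Comparing mutant and parent when both are rho-zero then tests for anything gene-specific. Complementation helps too, but cannot restore lost mitochondrial DNA.

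If the effect holds, measure the marked transcript with reporter-specific primers in those same 20°C cultures, using two reference genes. If that is also flat, measure unintegrated cDNA by Southern blot, along with Gag processing and mature integrase or reverse transcriptase. More cDNA points to particle function, reverse transcription or cDNA stability, whereas unchanged cDNA suggests integration or recombination.

For now, write that "His+ frequency increased approximately threefold in one isolate, without a detectable change in total Ty1 RNA or Gag," and state each strain's harvest phase.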